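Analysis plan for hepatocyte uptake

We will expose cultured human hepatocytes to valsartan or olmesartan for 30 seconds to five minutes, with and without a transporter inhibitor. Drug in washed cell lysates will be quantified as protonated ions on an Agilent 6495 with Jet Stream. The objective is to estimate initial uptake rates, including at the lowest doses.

Because early lysates will contain little drug, the mobile phase will contain 1 mM ammonium fluoride. Conventional 0.1% formic acid yields roughly tenfold less signal for most sartans on at least one such instrument. To verify the benefit in lysate, extract spiked at 5–10 ng/mL will be injected with each additive (2 µL, in triplicate), with flushing between additives, widened windows and otherwise fixed conditions. We will retain fluoride if the limiting drug's weaker transition gains signal-to-noise, and otherwise revert to formic acid.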